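It is easy to assume that every chromosome-doubled shoot recovered after a drug treatment was doubled by the drug. However, stem pieces shaken in medium with solvent alone can also yield such shoots, possibly because handling stresses them. The way a treatment is delivered can produce the very outcome being counted, and only a control delivered in the same way reveals this.

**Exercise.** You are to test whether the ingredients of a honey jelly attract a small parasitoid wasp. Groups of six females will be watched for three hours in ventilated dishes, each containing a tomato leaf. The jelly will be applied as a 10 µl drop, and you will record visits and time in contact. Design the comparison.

**Solution.** The ingredients arrive in a physical package, and any response to packaging will be counted as theirs unless the control shares it. Honey corresponds to the drug, and a long-lived, raised drop to the solvent and shaking. Bare leaf or fast-drying water could set the baseline too low, making the recipe look better than it is. The fly Drosophila suzukii visits plain agar much more than water, which is reason to check these wasps.

Place the jelly opposite 10 µl of agar made with nothing but water, at a concentration that keeps it similar in size throughout. Randomise sides and provide a separate drinking source. In further dishes, offer agar against water to find out whether the blank itself draws wasps. Treat dishes as replicates, and attribute to the ingredients only the jelly's advantage over the agar beside it.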